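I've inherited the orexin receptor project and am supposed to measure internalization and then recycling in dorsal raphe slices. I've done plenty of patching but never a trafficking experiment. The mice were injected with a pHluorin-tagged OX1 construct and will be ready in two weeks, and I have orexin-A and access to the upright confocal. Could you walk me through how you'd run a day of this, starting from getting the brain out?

I'd image each slice through baseline, orexin and washout. Assuming the tag is extracellular, fluorescence falls as receptors enter acidic endosomes and recovers as they return.

1. Remove the brain into your usual cold cutting solution and cut 250 µm coronal slices. Recover for 30 minutes at 34°C, then hold at room temperature in the dark.
2. Perfuse carbogenated ACSF at 2 to 3 mL/min and 32°C, since cooling slows trafficking. Keep bubbling steady to hold pH.
3. Find healthy cells 20 to 50 µm deep. Take small stacks every minute at low 488 nm power, including ten minutes of baseline.
4. Apply orexin-A for 15 to 20 minutes, starting at 100 nM from a fresh aliquot. Try 300 nM if little happens.
5. Wash for 60 minutes, imaging every three to five minutes. Recovery may be incomplete.
6. Finish with brief MES-buffered pH 5.5 saline to quench surface receptors, then 50 mM ammonium chloride, replacing equimolar NaCl, to reveal internal ones.

Run a vehicle slice daily to measure bleaching, and use another for antagonist block with 10 µM SB-334867. Subtract background, normalize to baseline, and express recycling as the fraction of lost signal recovered, averaged per mouse.

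If healthy vehicle slices show a large internal pool, orexin released by slicing may have already internalized receptors. Try recovering and holding slices in a reversible antagonist such as SB-334867, washing it out before baseline. This is unproven for OX1 and carryover could distort kinetics, so compare responses with and without pretreatment.

Practice on spare tissue now, because focus drift mimics internalization. If live signal is too dim, fix slices at intervals and stain surface GFP without detergent.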